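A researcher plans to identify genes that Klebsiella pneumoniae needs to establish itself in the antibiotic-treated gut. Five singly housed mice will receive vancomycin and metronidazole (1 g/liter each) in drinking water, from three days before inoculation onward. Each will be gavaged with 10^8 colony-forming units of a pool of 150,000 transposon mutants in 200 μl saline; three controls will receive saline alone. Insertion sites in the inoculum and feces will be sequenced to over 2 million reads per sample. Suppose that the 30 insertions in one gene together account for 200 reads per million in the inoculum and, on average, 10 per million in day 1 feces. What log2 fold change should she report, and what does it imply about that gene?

The ratio is 10/200, or one twentieth, and I want to see whether chance could produce that. The dose supplies roughly 670 cells per mutant, and this gene's share is 20,000 cells per mouse. At 2 million reads, I am comparing about 400 reads with 20 per sample, so sequencing depth is adequate for a drop this large.

My main concern is random loss between stomach and colon. If 1% of the dose establishes, the gene has about 200 founders per mouse, with roughly 7% sampling noise. At 0.1%, it has 20 founders and about 22% noise. Individual insertions would drop out, but their sum would hold up. Only near 10,000 total founders, leaving about two for this gene, would it often vanish from a mouse, roughly 14% of the time. Even then, random loss leaves its expected share unchanged, and a twentyfold drop averaged across five independent mice would be rare. Since the antibiotics have removed much of the colonization resistance, I doubt the bottleneck is severe enough. Broad recovery of other genes in her existing reads would confirm that.

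I also ask whether one day is long enough for selection. Gut transit takes hours, and Klebsiella expanding in a depleted gut could plausibly manage roughly ten or more doublings. Falling twentyfold behind requires losing only 4.3 doublings, or surviving passage less well. Inoculum that simply passes through would tend to mask a defect.

She should report a log2 fold change of about −4.3, a 95% fall in relative abundance. Assuming the decline is shared across insertions and mice, it implies that the gene contributes strongly to early competitive establishment in the antibiotic-treated gut. It does not show that the gene is absolutely required or gut-specific, and a defined deletion with complementation and a broth growth comparison would be the natural follow-up.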